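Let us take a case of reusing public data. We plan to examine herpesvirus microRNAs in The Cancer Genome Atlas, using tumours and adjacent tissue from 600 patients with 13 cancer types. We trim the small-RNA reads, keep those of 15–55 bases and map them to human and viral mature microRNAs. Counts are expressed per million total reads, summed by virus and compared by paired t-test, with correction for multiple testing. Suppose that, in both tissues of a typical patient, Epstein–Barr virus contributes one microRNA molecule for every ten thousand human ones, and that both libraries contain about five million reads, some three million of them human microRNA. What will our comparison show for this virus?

Your readout is the share of sequenced reads that match viral microRNAs. Three million human microRNA reads at one in ten thousand gives about 300 Epstein–Barr reads per library, or 60 per million total reads. Counting noise is roughly 17 reads, or 6%, so this is comfortably measurable. Ligation preferences may shift the absolute figure, but should act similarly in both tissues.

The denominator could mislead you if tumour libraries contained proportionally more microRNA and fewer fragments of other RNAs, because every microRNA would then rise per total read. A twofold artefact would need something like 30% microRNA in one tissue against 60% in the other. Here both are at 60%, so that effect is absent. Normalising to human microRNA reads should give the same answer.

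Consider also what you would see with no virus present. Short human fragments or sequencing errors can match viral sequences, particularly at 15 or 16 bases with mismatches allowed. That background could dominate a virus represented by a handful of reads, but hiding a real difference here would take spurious counts comparable to your 300. This is unlikely with stringent, near-full-length matches, and you can confirm that the reads span several viral microRNAs. Genuine reads may come from infected lymphocytes, so they need not indicate infected cancer cells.

Finally, a minority of tumours, notably some stomach cancers, carry the virus clonally and can have counts that are orders of magnitude higher. They could raise the tumour mean, and if numerous enough make a pooled test significant, but they would stand out as a separate group in the paired differences.

For patients like the one you describe, expect about 60 reads per million in both tissues, a ratio near one and no significant tumour enrichment. The virus will be detected at similar levels in both, and any strongly positive tumours should be reported as a distinct subset.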